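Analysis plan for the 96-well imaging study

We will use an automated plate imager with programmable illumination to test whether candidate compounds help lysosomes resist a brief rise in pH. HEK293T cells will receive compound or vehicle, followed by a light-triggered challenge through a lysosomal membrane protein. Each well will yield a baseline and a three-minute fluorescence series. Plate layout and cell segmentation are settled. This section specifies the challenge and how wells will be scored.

The challenge will be 594 nm activation of mCherry-tagged lysosomal NpHR3.0, a chloride pump that raises pH without inhibitors. ChR2 is excluded despite its proton conductance, because it acidifies lysosomes when V-ATPase is active and alkalinises them only when it is blocked. Vehicle wells would therefore receive the opposite challenge, while pump-inhibiting compounds could flip its sign.

Coexpressed lysosomal pHluorin will be read with dim 488 nm light. The endpoint will be F/F0 at three minutes, where F is background-subtracted fluorescence and F0 is its prestimulation value. We will use the lowest intensity that gives a clear response.

Evidence for these directions is limited, so a plate will be accepted only if vehicle wells brighten and identically lit tag-and-reporter wells remain flat. Unexpected dimming will prompt a repeat with bafilomycin A1, with reversal implicating V-ATPase.

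Compounds that reduce brightening will be provisional hits. We will inspect their baselines, since an already alkalinised lysosome may also respond weakly, and calibrate before stating pH changes. Effects on voltage or chloride handling will remain alternative explanations.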